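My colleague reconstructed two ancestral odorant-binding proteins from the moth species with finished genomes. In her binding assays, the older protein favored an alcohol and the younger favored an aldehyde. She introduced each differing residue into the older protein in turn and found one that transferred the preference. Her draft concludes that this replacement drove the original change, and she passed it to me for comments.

The assays establish sufficiency, but the conclusion also assumes a date. With so few moths sampled, a residue acquired repeatedly in younger clades could be assigned to their common ancestor, even if both ancestral preferences are right. Testing every difference cannot reveal that mistake.

She should add all usable transcriptome homologs, particularly each lineage's early branches and close outgroups, rebuild the tree and ancestors, and count independent gains. If the replacement remains on that branch and works in the rebuilt older protein, she can call it the likely historical cause.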